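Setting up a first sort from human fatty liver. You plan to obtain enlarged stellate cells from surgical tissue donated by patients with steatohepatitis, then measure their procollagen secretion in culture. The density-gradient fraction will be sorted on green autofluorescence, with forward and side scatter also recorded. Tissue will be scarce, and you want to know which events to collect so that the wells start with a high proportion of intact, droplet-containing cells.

Compare the medium and high side-scatter bands under a microscope before committing the sample, with the medium band as your provisional choice. Sort on the day of dissociation, collect a few cells from each band, and score intact and opaque forms by phase contrast with trypan blue. Include an aliquot of unsorted cells.

The reason comes from mice fed a choline-deficient, amino acid-defined, high-fat diet. Their most granular green events mostly yield opaque cells with no discrete droplets, and the intact share is about one quarter, against one half in the medium band. Damage or death is suspected, although the cells could be alive. Because both forms shine green, a fluorescence purity check misses the difference.

Is excluding the top band certain to help? No. It has not been established for human liver, and even in mice it throws away some intact cells while retaining many opaque ones.

If your medium sample is plainly the more intact, exclude the top band. If not, save scarce material by collecting all the bright cells.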